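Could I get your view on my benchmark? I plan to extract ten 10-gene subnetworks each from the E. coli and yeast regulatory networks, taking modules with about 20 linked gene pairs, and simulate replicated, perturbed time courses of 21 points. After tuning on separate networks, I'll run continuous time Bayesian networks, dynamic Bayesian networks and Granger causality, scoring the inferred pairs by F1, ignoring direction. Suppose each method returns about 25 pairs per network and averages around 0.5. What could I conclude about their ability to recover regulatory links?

What catches my eye is the density of those modules. Ten genes give only 45 undirected pairs, and about 20 are true links, so a blind guess is right roughly 44% of the time. If I pick 25 pairs at random, I expect about 11 hits. That gives precision of 0.44, recall of 0.56 and an F1 of about 0.49, which is essentially your score. Simply declaring all 45 pairs linked would give about 0.62.

So an average of 0.5 would provide no evidence that any of the three methods recovers links better than chance. Their similar scores wouldn't establish that they are equally capable either, and separate tuning doesn't move that baseline.

I'd compare each network's score with random predictions of the same size, and report precision-recall curves against the 0.44 baseline, in case the highest-ranked links carry real signal. I'd also add larger, sparser networks and score direction. With 100 genes and 200 links, for example, random precision falls to about 4%, making real recovery much easier to see.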